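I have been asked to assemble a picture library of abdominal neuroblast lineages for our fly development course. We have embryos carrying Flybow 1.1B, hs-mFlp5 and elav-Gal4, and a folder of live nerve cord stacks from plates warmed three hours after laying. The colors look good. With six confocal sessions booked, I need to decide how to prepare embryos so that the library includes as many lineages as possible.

Repeating that early shock alone would leave late-delaminating lineages scarce. Recombination appears to happen after a neuroblast leaves the neuroectoderm, often following its first division. I will therefore shock two separate cohorts once each, one at stages 5–8 (2.5–3.5 hours after laying at 25°C) and one at stage 11 (6–7 hours). Early lineages will come from the first and late lineages from the second. My captions must warn that first-born cells are often unlabeled. Since this timing is inferred, I will check it by tallying lineages in each cohort.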